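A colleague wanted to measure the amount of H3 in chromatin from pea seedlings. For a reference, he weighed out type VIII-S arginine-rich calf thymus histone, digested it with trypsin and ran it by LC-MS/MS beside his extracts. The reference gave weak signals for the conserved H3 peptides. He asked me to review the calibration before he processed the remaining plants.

Most people would repeat the digest, but low H3 is expected here. This fraction appears to consist chiefly of H4 and H2 variants, although variation between lots is unestablished. Counting its whole weight as H3 would inflate his seedling values by 1/f, where f is its H3 mass fraction. I recommended recalibrating with recombinant H3 and listing the powder by mass as mixed core histones. He should also total its LC-MS/MS results by histone family and cross-check by quantitative immunoblot, because H3's short peptides are easily missed.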